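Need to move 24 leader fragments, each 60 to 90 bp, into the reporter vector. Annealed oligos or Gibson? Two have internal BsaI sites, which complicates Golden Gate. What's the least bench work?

I'd use annealed oligos, ligated into vector that you've cut and purified beforehand. The inserts never meet BsaI, so the internal sites don't matter, and all 24 go through together without PCR.

1. Order top and bottom strands in a plate at 100 µM, designed to leave overhangs matching the vector. Check the reading frame at both junctions.
2. Digest a few micrograms of vector with BsaI, or two enzymes leaving incompatible ends, and gel-purify. Skip the phosphatase so that unphosphorylated oligos will ligate.
3. Mix each pair at 10 µM in 10 mM Tris with 50 mM NaCl, heat to 95°C for 3 minutes, and cool to room temperature over about 45 minutes.
4. Dilute 1:200 and ligate 1 µL with 50 ng of vector for 30 minutes at room temperature. Transform alongside a vector-only control.
5. Pick three colonies each and sequence one, keeping the others in reserve, since long oligos often carry single-base deletions.

If your vector is already set up for Golden Gate, you can skip the gel by running 22 as one-pot reactions with phosphorylated duplexes. The other two can join them if the leaders are coding and synonymous changes are acceptable.

Gibson is better if you need scarless junctions and lack suitable sites. In that case, order synthetic double-stranded fragments, extending the vector overlaps to meet the supplier's minimum length.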